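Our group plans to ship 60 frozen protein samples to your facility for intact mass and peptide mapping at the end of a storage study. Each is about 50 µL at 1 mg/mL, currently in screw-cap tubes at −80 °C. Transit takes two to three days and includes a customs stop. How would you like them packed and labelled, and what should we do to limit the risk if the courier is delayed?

Please send them on dry ice, with enough for at least five days, typically 10 to 15 kg in a thick-walled, vented foam shipper.

- Keep the screw-cap tubes, tightly closed, in a cryobox sealed in a bag with absorbent, since carbon dioxide can acidify samples.
- Give each a unique ID on a cryogenic label. Email and enclose a manifest with positions, concentrations, buffers and timepoints, and send the expected sequences.
- Mark the outside UN1845, with the Class 9 label and dry ice weight.
- Ship on Monday with a logger and a courier that replenishes dry ice in customs. Have customs paperwork checked beforehand, and confirm the date with us.

If you have duplicates, hold them back. Otherwise, send two shipments with timepoints mixed between them, which avoids thawing to split them.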